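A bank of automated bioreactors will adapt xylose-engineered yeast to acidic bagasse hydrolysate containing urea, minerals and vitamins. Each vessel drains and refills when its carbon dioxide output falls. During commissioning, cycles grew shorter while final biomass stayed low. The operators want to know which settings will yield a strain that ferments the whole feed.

Selection acts on what cells do before each drain. They consume hexoses, then acetate, then xylose. If undernourished cells stall early, gas output falls and the vessel empties before xylose use earns any advantage. Shorter cycles may therefore reflect tolerance alone.

It follows that cycles must reach xylose. Give most vessels 10 g/L yeast extract and confirm depletion before draining. Refill to OD600 0.1 or less, since heavy carryover shelters unadapted cells. Evidence is limited, and only some descendants will perform without extract, so screen isolates in concentrated urea-mineral hydrolysate, ranking residual xylose and biomass first.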